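**Allowing for selective losses**

Flotation is intended to collect fat cells while their precursors sink. It works for cells from tissue, but fat cells grown from mouse marrow stroma can sink too, probably because they look mature before becoming buoyant. Anyone keeping only the surface loses them.

Fusing small lipid vesicles inside droplets in oil is intended simply to enlarge them. However, some lipids are preferentially lost, possibly into the oil, so the product departs from the recipe. In each case, recovery depends on a property that varies within the starting material.

**Worked case**

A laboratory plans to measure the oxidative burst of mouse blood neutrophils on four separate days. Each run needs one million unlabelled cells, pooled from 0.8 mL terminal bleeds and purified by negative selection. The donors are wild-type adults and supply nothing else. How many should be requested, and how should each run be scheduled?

The answer depends on what enters the rejected fraction, the counterpart of the pellet and the oil. The property that varies here is platelet binding. Many mouse neutrophils carry platelets, which lowers recovery, probably because the aggregates are selected out. A budget based on blood counts would leave every run short.

Depleting platelets in the living donor reduces the shortfall. As rough, thinly supported planning figures, allow 0.2 million cells per mL without depletion and 0.5 million with it. Dividing the requirement by yield times bleed volume, and rounding up, gives seven donors per run or three, making 28 or 12 overall.

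With ethics approval, schedule about 2 µg/g intravenous anti-GPIbα several hours to a day before each bleed. First pilot it against isotype controls, checking for over 90% platelet loss, better recovery and an unaltered burst, then set the order from the measured yield.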